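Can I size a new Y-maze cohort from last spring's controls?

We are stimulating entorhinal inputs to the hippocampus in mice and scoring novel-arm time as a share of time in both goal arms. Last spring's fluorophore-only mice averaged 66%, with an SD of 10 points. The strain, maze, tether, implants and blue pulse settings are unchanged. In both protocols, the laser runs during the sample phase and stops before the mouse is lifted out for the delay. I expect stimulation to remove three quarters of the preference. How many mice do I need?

The usual approach is to put your previous control mean into a power calculation, and its weakness is that the mean may hold only for the light schedule that produced it. When light is moved into the delay and test, even mice without opsin can drop to about 50%, leaving no deficit to detect. The suspected reason, which has not been tested directly, is that visible flashes compete with exploration while it is being scored. Anyone making that move should plan for controls at 50–55% and pilot the new schedule.

Your laser, however, stops at the end of sampling, exactly as it did last spring. Nothing flashes during the delay or test, and your 66% already includes any effect of the tether and sample-phase light. You can use it in the ordinary way.

1. Find the preference available to lose. Chance is 50%, so you have 66 − 50 = 16 points.

2. Multiply by the fraction you expect stimulation to remove. The expected difference is D = 0.75 × 16 = 12 points, which would put the opsin group at 54%.

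3. For 80% power at a two-sided 5% level, use about 16 × SD²/D² mice per group. Here that is 16 × 100/144, which rounds up to 12.

4. Add your normal allowance for missed injections and lost implants. If you typically lose about one mouse in seven, start with 14 per group.

5. Run new fluorophore-only controls alongside the opsin mice, with identical light. The old cohort supplies only the planning figures.

6. When the data arrive, confirm that the new controls score above 50%, and then compare the groups.

Because you stimulate during sampling, frame the result as a test of encoding. You have no need to lower the baseline or add a lighting pilot, so go ahead and aim for 12 usable mice in each group.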